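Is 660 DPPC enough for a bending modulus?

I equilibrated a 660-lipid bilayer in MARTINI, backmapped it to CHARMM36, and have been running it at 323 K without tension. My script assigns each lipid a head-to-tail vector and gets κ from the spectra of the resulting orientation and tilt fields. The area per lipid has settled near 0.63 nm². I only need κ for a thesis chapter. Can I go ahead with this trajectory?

Yes, go ahead with the analysis you have.

Carrying a MARTINI box into CHARMM36 causes trouble when the moduli come from correlations between the two leaflets' heights. That fit is confined to wavelengths long enough for the leaflets to move together, and the limiting wavevector falls from about 1.1 to 0.82 nm⁻¹ with the change of model. A patch like yours would leave two distinct magnitudes to determine three parameters, which is why people taking that route want about 1,800 lipids.

Your script works from lipid orientations and tilt. Those spectra remain usable at higher wavevectors, so that restriction does not apply, and roughly 650 lipids is a reasonable size.

Discard the relaxation after backmapping, compute your spectra, and check that κ holds steady across long time blocks and modest changes in the fitted range. For this lipid and temperature, expect something near 26 kT. In the chapter, state exactly how you defined the surface and the lipid vectors, since those choices affect the answer.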